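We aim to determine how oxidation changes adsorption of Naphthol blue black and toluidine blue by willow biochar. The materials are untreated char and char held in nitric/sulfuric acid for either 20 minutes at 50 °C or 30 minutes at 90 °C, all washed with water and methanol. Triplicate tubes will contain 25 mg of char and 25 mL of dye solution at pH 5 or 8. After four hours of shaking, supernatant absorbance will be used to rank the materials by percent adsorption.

Full spectra will be compared before any percentage is calculated. For every material, dye and pH, the blank-subtracted supernatant must match the dye-only control in peak position and shape, within the scatter of the triplicates.

This requirement matters most for the 90 °C char. Severe oxidation can leave soluble fragments that continue to escape after washing and apparently associate with dyes of either charge. The band can move roughly 35 nm to longer wavelengths, so a reading at the usual maximum will probably exaggerate adsorption. Subtracting a biochar-only blank accounts for the fragments' absorbance while leaving the dye's altered spectrum uncorrected. The binding is inferred and safe treatment limits are poorly established, so all three materials will be checked.

1. Leachate will be prepared by shaking 25 mg of char in 25 mL of each dye-free buffer for four hours and centrifuging. Any brown color will be recorded as a warning.
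2. Leachates, test supernatants and controls will be scanned across the visible range and judged by the criterion above.
3. Solid-free leachate will be spiked with known dye concentrations, and its blank-corrected spectra compared with standards in buffer. This control is logical but not established. A difference will count as interference arising in solution.
4. Combinations with unchanged shape and response will be reported as percent adsorption = 100 × (C0 − Cf)/C0, with C0 the control concentration and Cf the residual concentration.
5. Combinations with a shifted band will be listed as not quantifiable by this assay and excluded from the ranking. The leaching and shift will be described. The displaced maximum will not be used, since free and bound dye may differ in absorptivity.

If an excluded combination needs a number, we will separately validate chromatography with spike recovery or dye extraction from the solid. Any replacement char will be oxidized more gently and screened in the same way.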